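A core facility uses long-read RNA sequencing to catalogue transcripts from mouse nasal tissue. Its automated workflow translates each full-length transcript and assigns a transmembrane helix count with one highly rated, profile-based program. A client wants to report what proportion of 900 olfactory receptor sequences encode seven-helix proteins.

**Does the program's rating apply here?**

It need not. General benchmarks exclude near-duplicates, whereas these receptors can all trigger the same error. Profiles and a familiar fold offer no guarantee.

**Could the facility adopt another lab's best tool?**

It should check first. Results are mixed, and rankings can reverse even between receptor sets. It should score several predictors on well-characterized receptors within its own workflow.

**What should the client report?**

The client should use curated counts or a predictor consensus constrained by experimental topology from close homologs, after inspecting departures from seven.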